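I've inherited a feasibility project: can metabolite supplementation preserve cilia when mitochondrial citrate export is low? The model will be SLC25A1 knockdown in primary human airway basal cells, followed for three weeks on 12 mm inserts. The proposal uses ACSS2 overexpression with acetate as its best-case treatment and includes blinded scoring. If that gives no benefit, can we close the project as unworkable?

Calling this the best case assumes that only the quantity of the end product counts. Yet the treatment is a detour around the normal pathway, and a detour can deliver plenty without meeting the original need. Probably what it delivers joins a different working pool.

For us, the detour starts at acetate, while the normal pathway runs through citrate and ACLY. Closing the project on that result would mean rejecting all supplementation without trying the metabolite whose export we blocked.

I should expect ACSS2 plus acetate to make ciliation worse in this model, for all the extra acetyl-CoA that the enzyme produces. Whether pools or harm from overexpression explain this is unsettled, but neither makes it a fair best case. Citrate does rescue partially once it can enter.

I'll rewrite the deciding experiment around SLC13A5-expressing knockdown cells, with and without citrate, because basal cells have too little of that transporter on their own. After verifying that intracellular citrate goes up, I'll base the decision on ciliated area and FOXJ1 mRNA, counting partial recovery as success.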